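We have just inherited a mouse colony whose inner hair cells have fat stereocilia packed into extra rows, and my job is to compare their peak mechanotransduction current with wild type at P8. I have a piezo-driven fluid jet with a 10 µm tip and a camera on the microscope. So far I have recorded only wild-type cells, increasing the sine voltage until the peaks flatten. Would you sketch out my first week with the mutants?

Your routine suits normal bundles, but in these mutants the rows may come apart before the peaks flatten. Backing off can also leave current unmeasured. Plan to recruit that current with a steady excitatory displacement.

**Spend two days on pilots.** Note the voltage at which rows start separating. Program five cycles at 50 Hz, a 100 ms step toward the tallest stereocilia, and five identical cycles. Test the last burst with the step held and just released, then settle on one version for all animals. If it is held, channels must still close on the inhibitory phase.

**Use the remaining days for both genotypes.** Bring the sine up toward a plateau without entering the damaging range, then lock it. Introduce the step at roughly one fourth of the sine's peak voltage, and nudge it higher while the later response keeps growing and the bundle holds together.

**Analyze undamaged sweeps.** Tabulate both mean peak-to-peak currents and their ratio, later over earlier. A ratio exceeding one suggests that the sine alone fell short. Your estimate is the biggest reproducible current, or a lower bound if unsaturated.

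These are tentative settings with modest evidence behind them, so interleave control sweeps with the step set to zero.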